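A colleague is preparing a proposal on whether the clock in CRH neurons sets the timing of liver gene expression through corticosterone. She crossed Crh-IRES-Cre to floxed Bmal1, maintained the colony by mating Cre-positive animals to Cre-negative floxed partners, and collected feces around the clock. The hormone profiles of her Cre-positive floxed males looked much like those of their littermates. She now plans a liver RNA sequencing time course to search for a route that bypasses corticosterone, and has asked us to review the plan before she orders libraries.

The sequencing should wait, because these mice are probably not knockouts. Her matings give every Cre-positive pup a single copy of Crh-IRES-Cre, which leaves BMAL1 in paraventricular CRH neurons and leaves the hormone rhythm intact. Their livers would say little about losing this clock. We recommend the following work first.

1. She should intercross her Crh(Cre/+); Bmal1(fl/fl) animals. A quarter of the offspring will be the Crh(Cre/Cre); Bmal1(fl/fl) mice she needs. Telling them from their control littermates requires assays for both the knock-in and wild-type Crh alleles.

2. She should obtain Crh(Cre/Cre); Bmal1(+/+) mice from the parental line. These reveal side effects of the doubled insertion without sacrificing deletion. If they are abnormal, or the insertion disables Crh, the homozygous design is unsuitable.

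3. She should test the dosage requirement herself, since support is limited to males and other labs' results are mixed. This means co-staining CRH and BMAL1 in one-copy and two-copy floxed brains, perfused 24 hours after intraventricular colchicine. A valid knockout has a normal number of CRH neurons lacking BMAL1, while adjacent cells and the suprachiasmatic nucleus remain positive.

4. She should repeat the collection in constant darkness, as lighting can impose rhythmic activity on clockless neurons. A week of habituation and one dark day precede three days of four-hour fecal bins.

5. For every mouse and day, she should calculate amplitude as the mean at circadian times 10–18 over the mean at 22–6, where 12 is subjective dusk, and assess peak clustering with a Rayleigh test. Successful deletion should roughly halve amplitude and scatter the peaks while sparing troughs. Controls can be combined only if they keep BMAL1 and their rhythms agree.

She can then design the liver experiment around verified animals. Any effect would implicate CRH cells broadly, and assigning it to the paraventricular nucleus would take a local manipulation.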